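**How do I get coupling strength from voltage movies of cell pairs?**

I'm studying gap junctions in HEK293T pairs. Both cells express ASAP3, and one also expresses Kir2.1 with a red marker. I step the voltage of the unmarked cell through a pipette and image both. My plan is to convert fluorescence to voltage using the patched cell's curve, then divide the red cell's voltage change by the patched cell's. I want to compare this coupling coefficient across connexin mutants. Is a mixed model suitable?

**Accepted answer**

A mixed model with transfection day as a random effect is reasonable, but fix the voltage conversion first. Your two cells have different sensor curves. Kir2.1 can cut ASAP3's response by about half and displace its midpoint toward positive voltages. The red cell can therefore look poorly coupled simply because its indicator responds less. The error grows with channel expression, so one correction factor won't do.

I would switch to Kir2.2 and check it this way:

1. Adjust its DNA dose until measured resting potentials suit your experiment.
2. Clamp isolated cells, with and without the channel, from −120 to +80 mV, normalizing fluorescence to −120 mV.
3. Compute ΔF = F(−120) − F(+80), then loss = 1 − ΔF(with channel)/ΔF(alone). Look for little loss, similar midpoints and no decline with current density.

For existing movies, calibrate isolated red cells with comparable Kir2.1 expression, and verify some pairs with a second electrode. Better series-resistance compensation won't rescue the signal, since even nonconducting Kir2.1 suppresses these indicators.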